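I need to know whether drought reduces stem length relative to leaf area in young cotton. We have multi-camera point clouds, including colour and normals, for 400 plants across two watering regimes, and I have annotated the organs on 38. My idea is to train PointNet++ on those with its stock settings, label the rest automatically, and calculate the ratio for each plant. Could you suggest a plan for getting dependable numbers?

A quick ratio could count stem as leaf, because stock jitter may barely restrain overfitting on 38 plants. Fix the segmentation first.

After scaling to unit height and computing normals, add fresh, unclipped Gaussian noise to each training coordinate at every load, preserving colours and normals. Try standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, even though organs become unrecognisable, and go higher while validation stem F1 improves. Choose within the plateau. Evidence is limited, so confirm on untouched plants from both regimes, then measure traits from the original coordinates.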